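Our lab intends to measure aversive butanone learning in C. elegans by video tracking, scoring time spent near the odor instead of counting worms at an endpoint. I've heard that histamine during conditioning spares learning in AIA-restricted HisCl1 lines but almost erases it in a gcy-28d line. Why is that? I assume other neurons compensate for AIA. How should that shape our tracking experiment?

Compensation is one candidate, but the narrow drivers might simply silence AIA less fully. The cause is unsettled, and the design can be derived without it.

1. Let P be the fraction of time spent near butanone. Define learning as L = P(mock-trained) − P(trained), with histamine treatment matched.

2. Any drop in L caused by the channel depends on which cells were inhibited during conditioning, and how strongly. Filming the later test changes neither, so expect normal L in restricted lines and very little in the gcy-28d line.

3. Swapping promoters can change both the cells and the strength. That comparison therefore cannot exclude AIA or assign the defect to other cells.

4. To isolate AIA's contribution, hold the broad transgene fixed and remove its product from AIA. Express sense and antisense HisCl1 RNA from the long ins-1 promoter, injecting equal concentrations of the plasmids. This restores learning.

5. The subtraction assumes that knockdown stays local. Target coexpressed GFP likewise and see which cells dim, remembering that faint ones such as ASI can escape notice.

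Track the broad line with and without knockdown after conditioning on histamine, and take L(knockdown) − L(broad) as your measure of AIA's involvement.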